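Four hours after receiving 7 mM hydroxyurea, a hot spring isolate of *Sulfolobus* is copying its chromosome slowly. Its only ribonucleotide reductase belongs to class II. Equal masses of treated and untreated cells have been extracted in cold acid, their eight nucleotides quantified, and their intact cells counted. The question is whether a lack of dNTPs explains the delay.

Start from pool change = synthesis − incorporation − other losses. A spared reductase maintains synthesis as incorporation declines, so pools should grow.

An extract contains D = Lx of a dNTP, where L counts intact cells and x is their individual content. Death reduces L, imitating depletion. Summed NTPs likewise equal Ly, so D/ΣNTP = x/y. This ratio follows x only while y stays fixed, and rising y depresses it. Therefore, check ΣNTP/L, comparing ratios if it is stable and D/L otherwise.

Anticipate two- to threefold higher ratios, except for dCTP, which may halve. Support is limited and mixed, so check with independent cultures.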